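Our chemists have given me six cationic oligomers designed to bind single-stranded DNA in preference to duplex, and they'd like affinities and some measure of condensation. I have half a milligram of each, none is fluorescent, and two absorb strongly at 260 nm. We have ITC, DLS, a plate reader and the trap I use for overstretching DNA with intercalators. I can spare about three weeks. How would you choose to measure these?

I'd use fluorescence anisotropy on the plate reader for affinities and the trap for condensation. Labelling the DNA sidesteps the 260 nm absorbance and needs only micrograms of oligomer.

- In week one, titrate each compound from about 1 nM to 30 µM into 5 nM fluorescein-labelled, unstructured 30-mer, then into its duplex. Start with 10 mM HEPES pH 7.5, 100 mM NaCl and 0.01% Tween 20 in low-binding plates, since cations stick. Check total intensity for quenching, and confirm selectivity by competition with unlabelled DNA, matched by nucleotide concentration. If midpoints approach the probe concentration, raise the salt.

- In week two, record stretch and release curves on ssDNA and duplex, about five tethers each, for the best three near saturation. Shortening at 2 to 10 pN and hysteresis measure condensation. Make ssDNA by force-melting a construct attached through both ends of one strand, and clean out residual intercalator first. Check that the bare curves match ssDNA, since an oligomer could couple a leftover strand to the tether and shorten it by sharing the load.

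- Keep week three for repeats and DLS on all six across charge ratios of 0.5 to 4, remembering that DLS also reports aggregation.

If your reader lacks polarisers, dye displacement will give a ranking. Save ITC for one or two winners if you need stoichiometry, because it uses much more material and condensation heat complicates the fits.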